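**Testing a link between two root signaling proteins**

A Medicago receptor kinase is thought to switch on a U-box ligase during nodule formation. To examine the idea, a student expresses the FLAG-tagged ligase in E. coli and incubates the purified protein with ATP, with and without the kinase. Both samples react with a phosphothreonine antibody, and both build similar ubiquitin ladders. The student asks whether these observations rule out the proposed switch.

They do not, because the switch may already be on. Even a protein lacking a kinase domain can apparently acquire activating phosphate from its bacterial host. How commonly this occurs is unknown, so the student must create a dephosphorylated reference.

After dialysis, one aliquot is kept untreated. Another receives lambda phosphatase in its buffer with 1 mM MnCl₂ for two hours at 30°C, at a dose that brings the phospho-signal to its minimum. A mock aliquot is handled identically without enzyme. Once repurification has removed the phosphatase, portions of the treated ligase receive active or kinase-dead kinase for one hour at 30°C in kinase buffer with 0.2 mM ATP. All samples are compared for phospho-signal divided by FLAG signal and for activity per amount of ligase, excluding any ubiquitination of the kinase.

Joint loss and restoration of signal and activity indicate that phosphorylation probably promotes activity. Loss without restoration might merely reflect injured protein. Only activity that outlasts verified dephosphorylation shows the modification to be dispensable in the assay. Whether the switch operates in roots remains a separate question.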